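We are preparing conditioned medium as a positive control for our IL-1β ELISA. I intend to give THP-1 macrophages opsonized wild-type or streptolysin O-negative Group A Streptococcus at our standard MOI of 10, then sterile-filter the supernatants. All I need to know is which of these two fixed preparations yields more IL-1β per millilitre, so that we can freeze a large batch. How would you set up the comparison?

Use equal MOI, as you propose, and compare the supernatants directly. Unequal ingestion matters when someone wants to infer what a bacterial protein contributes, or how stimulating each bacterium is. A streptolysin O-negative mutant can be taken up by THP-1 macrophages more than its parent, and opsonization can bring their IL-1β release close together, which makes those inferences hazardous.

Your goal is the yield from a fixed preparation. Whatever serum or ingestion does to that yield is part of the quantity you want, so intracellular counts and uptake inhibitors would not change your choice.

Seed the same number of cells per well, use one serum lot, and confirm the inocula by plating. Harvest both arms at the same time and include uninfected wells. Filter the samples exactly as you will filter the batch, then assay dilutions that fall within the standard curve. Repeat on separate days to see whether the order holds.

Freeze medium from whichever preparation reliably gives more IL-1β, and if they tie, use the more convenient one.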